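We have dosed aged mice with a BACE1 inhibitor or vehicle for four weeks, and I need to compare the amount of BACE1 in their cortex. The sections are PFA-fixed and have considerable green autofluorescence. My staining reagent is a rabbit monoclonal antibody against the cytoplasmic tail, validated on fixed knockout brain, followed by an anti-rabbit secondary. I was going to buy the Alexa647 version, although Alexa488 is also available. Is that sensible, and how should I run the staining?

Yes, buy the Alexa647. The dye becomes a serious binding concern when it is attached to a small inhibitor, where it makes up about half of the ligand and can weaken binding enough to ruin staining in fixed samples. Yours sits on a secondary antibody, and an unlabeled primary recognizes BACE1. You can choose the color for low background in the usual way.

1. Select sections from matching cortical levels and code them so that you are blind to treatment. Include both groups in every staining batch.

2. Rinse in PBS and carry out any antigen retrieval used when the antibody was validated.

3. Block and permeabilize for an hour at room temperature. A reasonable starting mixture is PBS with 0.2% Triton X-100 and 5% normal serum from the secondary's host species.

4. Incubate with the primary at its validated dilution overnight at 4 °C, then wash three times for 10 minutes each.

5. Apply the Alexa647 secondary at about 1:500 for one to two hours at room temperature in the dark. Repeat the washes and mount in an antifade medium compatible with the dye.

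6. Prepare an unstained section to show autofluorescence and a section without primary to show secondary background. Include knockout tissue if you have some left. Lipofuscin in old brain emits even in the far red, so check for its granules and exclude them by the same rule in both groups.

7. Set the acquisition so that the brightest sample does not saturate, and keep those settings throughout.

8. Measure background-subtracted intensity in predefined regions. Average the sections from each mouse and compare the groups with the mouse as the unit of analysis.

Your antibody binds away from the active site, so the drug should not compete with it. Report the result as BACE1 immunoreactivity, which reflects protein abundance and does not measure enzyme activity.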